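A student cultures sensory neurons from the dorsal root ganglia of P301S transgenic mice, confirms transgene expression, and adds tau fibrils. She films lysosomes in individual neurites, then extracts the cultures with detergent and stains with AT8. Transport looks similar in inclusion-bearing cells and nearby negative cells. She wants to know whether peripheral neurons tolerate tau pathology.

**1. How could these data arise even if transport is impaired?**

Extraction leaves insoluble inclusions but can strip away widespread, seed-induced diffuse and punctate AT8 signal. Both groups may therefore be affected. If a fraction f of the controls is equally impaired, only (1 − f) of the true difference remains.

**2. How should she repeat the experiment?**

She should first fix seeded and unseeded P301S cultures in 4% paraformaldehyde without detergent, permeabilise, and stain for AT8 and a neuronal marker. If negative neurons are scarce, she can reduce seed dose or incubation time. She then films seeded and unseeded cultures of both P301S and wild-type neurons. All stains need identical settings across conditions, sensitive enough for faint neurites, plus a lower exposure for inclusions.

If pilot AT8 separates the cultures, she stains filmed coverslips unextracted and extracts sisters to confirm aggregates. She sets thresholds for somatic intensity, neuritic intensity and puncta density, using the unseeded P301S 95th to 99th percentiles as unvalidated starting points. Blind to transport, she scores dense somatic aggregates as inclusion-bearing and other above-baseline signal as early pathology. Apparently unaffected cells must be at baseline in the soma and all traceable processes, including the filmed neurite. She compares classes within coverslips and relates transport to continuous AT8 burden.

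If AT8 is high regardless of seeding, she scores only inclusion-bearing and inclusion-negative cells, blind, using MC1, pFTAA or extraction.

**3. What must she check before concluding anything?**

Most importantly, negative neighbours should transport lysosomes like unseeded P301S neurons. A deficit could reflect undetected pathology or effects from other cells. If negatives remain scarce, unseeded cultures become the reference, although they cannot establish cell autonomy. Conclusions should also survive different thresholds. Evidence for early pathology is limited, its link to dysfunction is correlational, and labs' findings are mixed, so she must verify staining and function in sensory neurons.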